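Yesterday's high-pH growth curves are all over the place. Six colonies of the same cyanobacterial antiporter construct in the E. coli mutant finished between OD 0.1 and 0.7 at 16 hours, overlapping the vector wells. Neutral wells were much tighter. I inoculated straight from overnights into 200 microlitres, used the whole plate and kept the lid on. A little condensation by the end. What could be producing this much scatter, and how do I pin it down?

My best bet is uneven inocula. Overnights differ in density and viability, and near the pH limit that produces large differences in lag. In order of likelihood, I'd address these causes:

1. The starting cultures differed. Regrow them to OD 0.3 to 0.5 in neutral LBK, then start all wells at 0.02 in test medium.

2. The pH or volume drifted. Metabolism and CO2 lower pH, while edge evaporation concentrates salt. Use fresh medium with 50 to 100 mM Bis-Tris propane, fill the perimeter with water, and prewarm the plate and lid to limit fogging.

3. The colonies differ genetically. Sodium selects suppressors, and toxic expression selects damaged plasmids. Retransform and keep precultures uninduced and low in sodium.

First map yesterday's curves onto the plate. Parallel curves with shifted lags suggest inoculum, an edge pattern suggests evaporation or pH drift, and abrupt jumps suggest condensation.

Then run the same six colonies and three vector colonies in triplicate, with matched inocula scattered across the inner wells. Allow 24 hours, since rescue can be slow, and check the final pH of pooled replicates. Disagreement within a colony implicates the plate or pipetting, while consistent differences between colonies call for sequencing and retransformation.

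If scatter persists, lower the pH by 0.2 to 0.3 units, or spot tenfold dilutions on buffered agar, where suppressors stand out as isolated colonies. If you are testing potassium antiport and the vector wells keep growing, check whether pH 8.0 without added KCl separates them better, since added potassium helps the host itself tolerate alkali.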